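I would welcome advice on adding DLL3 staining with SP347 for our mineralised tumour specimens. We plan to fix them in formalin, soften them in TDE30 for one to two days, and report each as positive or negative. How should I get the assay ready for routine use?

Switch to Kristensen solution, which causes no detectable DLL3 loss in cell blocks. Prolonged TDE30 weakens their true staining and, judging only by unmeasured changes in one cell line, can create false membranous positives. Bone needs its own verification.

Fix known negative and low-positive tissues in formalin for 24 hours. Decalcify half of each for your longest allowed time, then compare with the untreated halves, using SP347 and a negative reagent control. Report normally if neither tissue changes. If either does, hold membranous-only, weak and negative results and seek better-preserved material.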